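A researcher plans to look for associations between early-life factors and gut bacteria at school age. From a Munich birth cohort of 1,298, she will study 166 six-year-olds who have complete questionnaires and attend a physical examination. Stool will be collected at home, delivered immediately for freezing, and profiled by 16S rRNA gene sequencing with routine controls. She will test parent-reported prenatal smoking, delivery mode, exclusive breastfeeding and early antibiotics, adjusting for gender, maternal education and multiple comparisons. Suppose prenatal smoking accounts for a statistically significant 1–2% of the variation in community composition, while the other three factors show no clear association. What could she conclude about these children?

We start with 1,298 children and keep 166, about 13%. Those left behind may well include more smokers and less educated families. That can change exposure frequencies, but to manufacture an association, participation would have to depend jointly on smoking and on something related to gut bacteria, beyond maternal education. Nothing here suggests strong selection of that kind. It mainly limits extrapolation, and our question concerns these children.

Now we follow the stool through transport, extraction and sequencing. Prompt freezing limits overgrowth, while extraction and primers miss some organisms, but there is little reason for those losses to follow smoking history. The exposure travels through a questionnaire, where some smokers become reported non-smokers, most likely weakening the contrast. At the final calculation, an irrelevant two-level factor would explain roughly 1/165, or 0.6%, of variation by chance. Our 1–2% is therefore small, but the corrected significance test already allows for that baseline.

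What else travels with the smoking label over six years? Mothers who smoke during pregnancy often smoke afterwards, and their households may differ in diet and other habits. Maternal education captures only part of this. Those influences could plausibly account for a percent or two, so they matter if we try to attribute the difference to exposure in the womb.

She can conclude that, among these 166 children, reported prenatal smoking is associated with a small difference in gut community composition at six, after the stated adjustments. She hasn't shown that prenatal smoke caused it or that it affects health. Delivery mode, exclusive breastfeeding and early antibiotics left no clearly detectable signature at this age. That fits early effects fading as the microbiota matures, although one sampling cannot demonstrate fading or exclude small remaining differences.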